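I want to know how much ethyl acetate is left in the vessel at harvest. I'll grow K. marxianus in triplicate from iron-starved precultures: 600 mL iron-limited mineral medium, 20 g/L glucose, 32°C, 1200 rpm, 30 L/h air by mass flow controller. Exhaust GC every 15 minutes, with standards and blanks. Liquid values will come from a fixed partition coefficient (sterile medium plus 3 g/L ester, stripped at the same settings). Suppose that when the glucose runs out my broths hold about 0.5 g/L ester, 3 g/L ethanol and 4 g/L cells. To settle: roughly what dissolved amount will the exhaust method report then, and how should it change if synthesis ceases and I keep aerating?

The calibration and the harvest broth share temperature, airflow and stirring, but differ in ethanol, cells and ester concentration. Both 3 and 0.5 g/L are far below the ester's solubility of roughly 80 g/L, so essentially the same partition coefficient applies. Ethanol could act as a co-solvent and make the exhaust read low, but an appreciable effect would need tens of grams per litre. At 3 g/L, its mole fraction is about 0.001, implying a shift of roughly a percent or two at most. Cells occupy only about 1–2% of the volume and will retain little of such a weakly lipophilic ester.

Broth might also transfer ester to bubbles differently from sterile medium, an error that matching the settings would not necessarily cancel. However, the gas-to-liquid concentration ratio at 32°C is roughly 0.01, so stripping removes ester with a rate constant of about 0.01 × 30/0.6, or 0.5 per hour. Mass transfer at 1200 rpm should be roughly hundreds per hour. The exhaust will therefore be near equilibrium in both cases, even if transfer changes severalfold.

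Finally, living cells could hydrolyse or consume ester after the glucose runs out. This would need to reach roughly 0.25 g/L per hour to match the initial stripping rate. Any such loss would lower liquid and exhaust concentrations together, so the reading would remain valid.

The method should report close to 0.5 g/L, or about 0.3 g in the vessel, from an exhaust concentration of roughly 5 mg/L. Once synthesis ceases, the value should fall approximately exponentially with a half-life of roughly 1.4 hours, reaching about 0.3 g/L after one hour and 0.1 g/L after three. The sterile stripping curve will supply the precise rate. Because a 15-minute interval corresponds to a loss of about 12%, the last reading should be timed to the harvest.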